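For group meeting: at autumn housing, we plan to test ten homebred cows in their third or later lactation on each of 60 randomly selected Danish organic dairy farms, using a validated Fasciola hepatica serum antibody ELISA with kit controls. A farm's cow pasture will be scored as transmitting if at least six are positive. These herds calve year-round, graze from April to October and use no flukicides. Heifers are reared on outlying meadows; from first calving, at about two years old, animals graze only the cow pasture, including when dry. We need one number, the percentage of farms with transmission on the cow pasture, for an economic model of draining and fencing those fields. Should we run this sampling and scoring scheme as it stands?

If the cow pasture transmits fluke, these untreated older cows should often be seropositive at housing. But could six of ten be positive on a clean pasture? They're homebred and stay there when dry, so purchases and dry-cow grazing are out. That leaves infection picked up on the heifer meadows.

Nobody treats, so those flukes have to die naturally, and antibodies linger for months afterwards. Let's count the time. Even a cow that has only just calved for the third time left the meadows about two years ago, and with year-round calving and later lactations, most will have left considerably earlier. That's long enough for most flukes to die, but the antibody clock may not start until the last one does. So what I really need is the time an untreated cow takes to turn negative, and counting lactations won't give me that. It has had to be measured experimentally: infections picked up by heifers can apparently keep cows positive at four years old and beyond, sometimes most of that age group. Nobody should put a firm rate on it from the limited evidence, but I can't treat six leftovers in ten as far-fetched.

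Picture a farm with wet outlying meadows and a perfectly dry cow pasture. Nearly every heifer comes home infected, nobody doses her, and years later we score the wrong field as transmitting. Our percentage goes up, and so does the apparent return on draining it.

So no, I wouldn't run it as it stands. Let's bleed the milking cows before turnout, pick out the negatives and bleed those again a month after they come in. Any that convert have grazed nowhere else, so we score farms on that. A herd with no negatives to follow stays unresolved, and we show how far those herds could move the final percentage.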